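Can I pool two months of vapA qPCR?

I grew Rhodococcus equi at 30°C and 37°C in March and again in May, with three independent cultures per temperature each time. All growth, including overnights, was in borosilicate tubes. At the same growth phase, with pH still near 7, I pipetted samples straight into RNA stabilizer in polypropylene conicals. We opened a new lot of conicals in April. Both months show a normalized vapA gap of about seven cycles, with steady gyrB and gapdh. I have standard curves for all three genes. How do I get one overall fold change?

The detail that matters is that all your growth took place in borosilicate. A new lot of plastic deserves attention when *R. equi* is grown or kept alive in it, because some lots turn vapA on at 30°C and shrink the apparent response to temperature. Your cells reached the conicals only as they entered stabilizer, so they had no opportunity to respond. There is no reason to test that lot or repeat the cultures, and you can combine the months in the normal way.

1. Check that your no-template and no-RT controls are clean and that the Cq values lie within the range of your standard curves. A low but measurable vapA signal at 30°C is expected.
2. Average the technical wells to give one Cq per gene per culture.
3. Obtain each gene's amplification factor from the slope of Cq against log10 input, using A = 10^(−1/slope).
4. Within each month, calculate Q = A^(mean Cq at 30°C − Cq of the culture) for every gene and culture, including the individual 30°C cultures.
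5. Divide the vapA Q by the square root of the product of the gyrB and gapdh Q values, and take log2 of the result.
6. Fit a linear model with temperature as the effect of interest and month as a block. You have six biological replicates per temperature. If each starter was split between the temperatures, use starter as the block instead.
7. Raise 2 to the power of the temperature coefficient, and do the same for its confidence limits. Report these with a plot showing the cultures from both months.

With amplification close to doubling, seven cycles is roughly 130-fold. That is the order of response expected for this gene, and you can read it as the effect of temperature.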